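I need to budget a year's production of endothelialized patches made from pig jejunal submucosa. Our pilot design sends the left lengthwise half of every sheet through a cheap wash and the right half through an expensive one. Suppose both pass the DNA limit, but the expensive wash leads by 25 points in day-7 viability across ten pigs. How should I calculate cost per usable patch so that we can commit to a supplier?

That lead could not support a purchase yet. This tissue has smooth and wrinkled regions running side by side, and endothelial cells can survive far better on the smooth one despite acceptable DNA in both. You could be paying for an advantage that belongs to the tissue, and ten pigs would simply repeat the error ten times.

Check photographs or offcuts to see what each wash received. Then repeat the pilot, randomizing both washes within each pig and region. Hold the contract, and calculate costs from day-7 yields in the region you will actually manufacture from.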